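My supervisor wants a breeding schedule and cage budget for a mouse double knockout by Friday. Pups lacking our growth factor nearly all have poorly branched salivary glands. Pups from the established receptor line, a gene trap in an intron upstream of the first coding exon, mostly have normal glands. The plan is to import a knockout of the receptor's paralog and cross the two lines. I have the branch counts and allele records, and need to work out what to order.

Mild defects can mean that a supposed knockout still makes some protein. Splicing around our trap would produce an intact receptor, so I could be budgeting a year of breeding to explain a leak. Even a worse double mutant wouldn't establish redundancy, because partial alleles are also enhanced by genes in their own pathway.

I'll therefore split the budget into two phases. The first pays for blots of embryonic glands during branching, with wild-type littermates, confirmed null tissue if obtainable, and antibodies covering the known isoforms. Unless those settle the matter, the main purchase is a coding deletion of our receptor, which I'll also check for protein loss.

We'll then compare that deletion, the trap, the growth factor null and wild type for the proportion affected and the number of branches. I'll allow for an independent epithelial stain and a second null line as confirmation.

The paralog goes in phase two, funded only if the verified null is still milder than the growth factor null. Any such cross will use the deletion.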